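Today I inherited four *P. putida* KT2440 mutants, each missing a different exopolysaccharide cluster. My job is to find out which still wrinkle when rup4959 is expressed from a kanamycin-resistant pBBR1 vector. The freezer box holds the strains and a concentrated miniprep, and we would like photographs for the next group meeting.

My answer will rest on smooth colonies, so what else could make them smooth? A dead cyclase could, and neither kanamycin resistance nor colony PCR would rule that out. Electroporating this miniprep is tempting, but that route reportedly rearranged rup4959 pBBR1 plasmids while conjugation did not. It is only one laboratory's observation, but avoiding the risk is cheap.

I'll put the DNA into an *E. coli* donor and do triparental matings. Washed donor, pRK600 helper and recipient go together on a filter on plain LB overnight at 30°C. Then I'll select on nitrofurantoin (100 µg/mL) plus kanamycin (25 µg/mL). I need wild-type, empty-vector and single-parent controls too.

Before photographing anything, I'll streak at least 50 exconjugants per strain and tally their types under the stereomicroscope at 48 hours. Three picks could hide a mixture.

If a mutant looks smooth, I'll digest its plasmid beside the original, cure the strain, mate again and score 50 more. If they all wrinkle, I'll suspect the first plasmid. If they stay smooth, I'll move on to complementation.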